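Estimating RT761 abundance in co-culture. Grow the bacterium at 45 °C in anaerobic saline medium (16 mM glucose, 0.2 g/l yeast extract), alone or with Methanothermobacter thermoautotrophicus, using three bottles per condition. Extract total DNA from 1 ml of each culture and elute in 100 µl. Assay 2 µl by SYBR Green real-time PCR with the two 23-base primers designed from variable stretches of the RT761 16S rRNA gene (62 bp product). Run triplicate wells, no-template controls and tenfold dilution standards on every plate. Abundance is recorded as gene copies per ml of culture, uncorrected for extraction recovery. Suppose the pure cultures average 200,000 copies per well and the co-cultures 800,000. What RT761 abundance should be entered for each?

Let's follow the DNA from bottle to well. We extract 1 ml of culture into 100 µl and assay 2 µl, so each well holds one fiftieth of the extract, equivalent to 0.02 ml of culture. Before multiplying by 50, we should check that the signal belongs to RT761.

Could the methanogen be contributing? Total DNA from the co-culture includes its 16S genes, and to explain the difference they would have to supply 600,000 apparent copies per well. That would require efficient priming at both ends. Our two 23-base primers target variable stretches of a bacterial gene, and the partner is an archaeon with a very different sequence, so appreciable cross-amplification is unlikely.

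What about SYBR Green reporting primer dimers? With a 62 bp product, a dimer would be fairly close in size. However, dimers matter mainly when template is scarce and amplification runs late. At hundreds of thousands of starting copies, the real product should cross the threshold well before them, and the no-template controls will show where any background appears.

We might also wonder about extraction losses or multiple 16S copies per cell. Both would matter if we were reporting cell numbers, but our unit is explicitly gene copies per ml, uncorrected for recovery. Neither calls for an adjustment, and the same organism in the same medium gives us little reason to expect a fourfold difference in recovery.

So we multiply 200,000 by 50 and enter 1.0 × 10⁷ 16S rRNA gene copies per ml for the pure cultures. We multiply 800,000 by 50 and enter 4.0 × 10⁷ copies per ml for the co-cultures. By this measure, RT761 is four times as abundant with the methanogen.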